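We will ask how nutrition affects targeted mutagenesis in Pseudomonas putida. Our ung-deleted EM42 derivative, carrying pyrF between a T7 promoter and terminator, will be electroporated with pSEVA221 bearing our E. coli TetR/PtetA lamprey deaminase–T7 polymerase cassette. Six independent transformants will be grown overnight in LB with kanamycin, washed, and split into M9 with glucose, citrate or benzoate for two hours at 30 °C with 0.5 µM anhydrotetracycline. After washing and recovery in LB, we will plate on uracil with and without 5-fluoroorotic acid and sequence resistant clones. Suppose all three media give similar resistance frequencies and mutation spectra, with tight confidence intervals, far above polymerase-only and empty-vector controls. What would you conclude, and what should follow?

Resistance far above both controls would support deaminase-dependent mutagenesis. Resistance to 5-fluoroorotic acid can arise outside pyrF, but sequencing addresses that, and cytosine transitions in the target would fit the enzyme. Deleting ung preserves those lesions, although it also removes one route through which nutrition might affect repair.

The harder question is when the mutations arose. The cassette comes from E. coli, and tight repression cannot be assumed in P. putida, where TetR production and promoter activity may differ. Results in this host are mixed, with some Tet cassettes leaking heavily and others regulating well. A leaky fusion would act from electroporation onwards, through colony formation and overnight growth. That allows roughly twenty or more generations in a shared history, against perhaps one or fewer during two hours after transfer to M9. Each split could inherit nearly all its mutants before meeting its assigned carbon source.

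This would produce precisely the matching frequencies and spectra described. Polymerase-only and empty-vector controls would stay low because they lack the deaminase, so they cannot test its repression. Tight intervals do not exclude leakage either, since frequent mutation smooths out the jackpots typical of rare events. Residual enzyme acting during LB recovery could further blur differences. Carryover of LB nutrients is less worrying because the cells are washed.

The defensible reading is that the construct very probably mutagenises pyrF, while the effect of nutrition remains unresolved. Pre-existing mutants are a serious possibility, though these results cannot prove it. First, repeat with samples plated at the split and with matched uninduced cultures carried through each medium and recovery. Second, if those frequencies approach the induced values, move the fusion to an expression system verified to be tight in this host before comparing media. Similarity across carbon sources becomes informative only when induction adds mutants well above that baseline.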